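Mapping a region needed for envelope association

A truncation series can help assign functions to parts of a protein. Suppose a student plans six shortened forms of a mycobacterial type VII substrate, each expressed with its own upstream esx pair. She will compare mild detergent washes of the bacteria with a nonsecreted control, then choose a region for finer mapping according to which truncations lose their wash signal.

The map depends on the control. For one ESX-5 substrate in Mycobacterium marinum, a YxxxD/E mutant is absent from the medium yet remains detergent-extractable, while deletion of the upstream esx pair leaves protein detectable only in cells. With another substrate, therefore, assume that failed release says nothing certain about extraction.

The student should use the pair deletion and blot cells, supernatant and extract together. Its extract should be blank where full-length sample, diluted to equal cellular signal, still gives a band. Against that baseline, she should pursue the region whose removal loses extractability while preserving cellular protein.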